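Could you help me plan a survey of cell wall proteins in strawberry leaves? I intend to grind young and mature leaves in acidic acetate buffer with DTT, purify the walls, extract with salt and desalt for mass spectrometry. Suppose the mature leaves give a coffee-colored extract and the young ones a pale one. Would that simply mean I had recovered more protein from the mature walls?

Most people would desalt the dark sample and assay it, trusting that DTT had protected it. But color is no measure of yield. Wall extracts from older Marchantia thallus tips can turn nearly black despite DTT, probably through oxidation of retained phenolics, and a 10DG desalting column does not remove the color. Treat that as a risk to check in strawberry.

If your extract darkens, return to fresh mature leaves. Grind in 5 mM sodium acetate, pH 4.6, with 0.4 M sucrose, protease inhibitors, 1% polyvinylpolypyrrolidone (PVPP), 20 mM DTT and 10 mM TCEP already present. The combination of TCEP, DTT and PVPP gives usable, light brown extracts in Marchantia.

From the same batch, run 20 mM and 30 mM DTT without TCEP, keeping PVPP and timing equal. Readjust all three buffers to pH 4.6. Add a fourth condition, the complete mixture left unadjusted, and record its pH. Grind each in duplicate and carry it through salt extraction.

Scale up whichever stays pale, yields enough protein and gives distinct, reproducible SDS-PAGE bands.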